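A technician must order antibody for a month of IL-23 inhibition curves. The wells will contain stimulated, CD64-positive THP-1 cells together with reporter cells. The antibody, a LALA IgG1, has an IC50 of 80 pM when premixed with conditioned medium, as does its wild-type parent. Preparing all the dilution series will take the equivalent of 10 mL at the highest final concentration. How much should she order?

**Which IC50 should she budget for?**

She should allow 400-1,600 pM, or 5-20 times baseline. Cytokine released continuously beside reporters appears harder to neutralize. The parent compensates by anchoring to CD64 and should stay near 80 pM, but LALA cannot anchor.

**What quantity follows?**

Starting 100-fold above 1,600 pM requires 160 nM, or 24 µg/mL. She needs 240 µg plus spare, whereas assuming 80 pM would suggest only 12 µg.

**How firm is that estimate?**

The supporting evidence is narrow, so she should run one pilot curve before ordering.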